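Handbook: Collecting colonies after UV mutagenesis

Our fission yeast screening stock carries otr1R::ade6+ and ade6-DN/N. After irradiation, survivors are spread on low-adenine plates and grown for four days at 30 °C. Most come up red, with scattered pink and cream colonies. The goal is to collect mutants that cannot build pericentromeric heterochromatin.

Red pigment accumulates when the reporter is silent, but the shade after desilencing depends on the endogenous ade6 allele.

1. Plate parent and clr4∆ controls carrying ade6-DN/N. Labs report mixed results, so verify their shades yourself.
2. Collect pinks matching clr4∆, because complete loss is distinctly pink in this stock. The familiar nearly white appearance belongs to ade6-m210 strains.
3. Leave the cream colonies, because extra paleness does not mean less heterochromatin. It can reflect chaperone defects, altered transcription or a silenced pigment gene.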